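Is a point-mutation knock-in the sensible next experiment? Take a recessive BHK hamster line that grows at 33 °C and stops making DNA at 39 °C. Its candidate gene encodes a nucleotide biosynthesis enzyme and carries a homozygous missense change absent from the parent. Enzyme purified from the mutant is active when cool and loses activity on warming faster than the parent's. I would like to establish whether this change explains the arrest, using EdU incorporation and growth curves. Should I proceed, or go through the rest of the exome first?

Proceed with the missense variant, starting with a quick rescue.

A wider search matters when a heat-labile protein is merely being assumed. Cells can be temperature-sensitive because they have entirely lost something they need only when warm. That happens with DIAPH3 in mouse FM3A cells, and a missense filter would throw such a gene away. Your mutant, though, makes an enzyme that works when cool and fails on warming faster than the parental version. A null cannot make that protein, so the conventional approach fits.

First, put wild-type cDNA or empty vector into the mutant at 33 °C and verify expression. Split each population between 33 °C and 39 °C, with the parent alongside, and measure EdU incorporation and cell number. The enzyme assay tells you that the protein is heat-labile, while rescue tells you whether supplying the normal gene fixes the cells.

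Second, if it rescues, edit the substitution into every copy of the gene in the parent. A remaining normal copy would hide a recessive effect. Recover several independent clones at 33 °C, sequence the locus, and keep unedited clones from the same procedure as controls.

Third, shift the edited and control clones to 39 °C, leaving matched cultures at 33 °C. Use the same EdU pulse length and sampling times as for the original mutant, so that you can tell whether you have reproduced its defect.

Fourth, add wild-type cDNA back to the edited clones. A warm-only arrest that this reverses shows that the substitution is sufficient, and argues against an editing accident elsewhere.

Return to the exome if expressed cDNA fails to rescue or correctly edited clones keep growing when warm. For now, order the cDNA and design the knock-in.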